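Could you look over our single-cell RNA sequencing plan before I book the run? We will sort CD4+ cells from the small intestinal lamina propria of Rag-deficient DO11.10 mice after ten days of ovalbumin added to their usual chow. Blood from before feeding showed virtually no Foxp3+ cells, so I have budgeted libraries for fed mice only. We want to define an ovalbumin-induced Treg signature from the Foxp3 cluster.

A Foxp3 cluster forms from whichever Tregs occupied the tissue at harvest, including those present before feeding. In this strain, the untreated gut can have a higher Treg percentage than wild type while the thymus has essentially none and the spleen very few. Cross-reactivity with food or microbes is the suspected reason. Your signature could therefore blend two populations, and blood would not warn you.

1. Run flow cytometry on untreated lamina propria, spleen and thymus first. The evidence is thin and varies among labs, so find out what your colony does.
2. Budget replicate gut libraries from mice on identical food without ovalbumin. This is the essential change.
3. Compare chow with purified casein diet started before weaning. Expect a smaller background that still needs its own control.
4. Count recovered cells so that cluster proportions can be converted to numbers.
5. Avoid annotating clusters as thymic from Ikzf2 (Helios) or Nrp1. Background cells can share both markers and Treg-specific DNA demethylation.
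6. For a signature of newly converted cells, transfer sorted naive Foxp3-negative cells into congenically marked hosts, feed ovalbumin and sequence the donor Tregs.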